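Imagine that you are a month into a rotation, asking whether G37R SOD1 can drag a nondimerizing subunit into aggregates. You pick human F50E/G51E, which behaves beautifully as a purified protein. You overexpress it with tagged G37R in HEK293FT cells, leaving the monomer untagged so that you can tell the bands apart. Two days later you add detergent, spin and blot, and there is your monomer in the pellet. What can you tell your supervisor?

If you announce recruitment, you credit G37R with something the monomer does unaided. Give untagged F50E/G51E 48 hours of overexpression in these cells, and it pellets about as heavily as A4V, a severe ALS mutant.

You might offer to check a YFP fusion under the microscope. It will look diffuse, it will wash out with saponin, and you will be reassured for no good reason. Forming inclusions and resisting detergent are different properties.

So set up three more dishes containing monomer alone, wild type alone and A4V alone. Keep the monomer untagged, and match expression, timing and detergent. Divide pellet by supernatant. Only if your monomer lands near wild type can you use its arrival in the pellet as your readout.

If it lands high, compare it with and without G37R at 24 and 48 hours, without assuming a fixed background. Then seek association separately, in saponin-resistant inclusions, with tags swapped and each fusion tested alone. And remember that none of this tells us what the monomer does at normal expression levels.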